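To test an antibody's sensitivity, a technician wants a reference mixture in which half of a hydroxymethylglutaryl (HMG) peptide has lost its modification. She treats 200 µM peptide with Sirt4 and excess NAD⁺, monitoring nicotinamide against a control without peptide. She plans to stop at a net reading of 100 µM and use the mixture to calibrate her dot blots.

Nicotinamide release records NAD⁺ cleavage, which HMG peptide can stimulate in Sirt4 without losing its acyl group.

**1. What would her mixture actually contain?**

Only around 40% of the nicotinamide is likely to represent deacylation. She would have about 40 µM product and 160 µM HMG peptide, or 20% conversion. Her control cannot correct this, since it lacks the peptide that induces the extra hydrolysis.

**2. How should she choose the stopping point?**

She should run a pilot, quench initial and final samples with equal volumes of 0.5% trifluoroacetic acid, and quantify both peptide forms by HPLC against standards, accounting for dilution. Product formed divided by net nicotinamide over that interval gives f. Her target reading is 100 µM/f, or about 250 µM if f is 0.4.

**3. What must she verify before using the reference?**

The estimate of 0.4 has little evidence behind it, and f may change during a long incubation, so she should measure the final composition directly. Substrate loss should equal product gain, and an acetyl control should give f near 1.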